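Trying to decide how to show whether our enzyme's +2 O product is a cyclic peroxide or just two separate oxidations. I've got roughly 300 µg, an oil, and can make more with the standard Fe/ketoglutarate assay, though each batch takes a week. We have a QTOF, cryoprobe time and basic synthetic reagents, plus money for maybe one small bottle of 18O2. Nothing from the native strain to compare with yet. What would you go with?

I'd run NMR on what you have, then reduce a small portion. Cleavage to a diol is the most direct evidence for a peroxide that you can get cheaply.

Your 300 µg should give proton, COSY, HSQC and HMBC spectra in a narrow tube on the cryoprobe. Use acetonitrile-d3 or benzene-d6, since acidic chloroform can rearrange peroxides. Carbons bearing a peroxide often appear around 75 to 90 ppm, downfield of the corresponding alcohols.

Before reducing any, compare your oil by LC-MS with small reactions run with and without added iron. The standard assay's free Fe(II) may rearrange an endoperoxide to an isomer of identical mass, and the enzyme's copurified iron can be enough for turnover. If omitting iron gives a different +2 O peak, make and test that compound instead.

Next, treat 10 to 20 µg portions with thiourea in methanol or zinc in acetic acid, and follow by LC-MS alongside untreated product and similarly treated substrate. A gain of 2.016 Da supports a cyclic peroxide, provided nothing else was reduced. Try triphenylphosphine too: rapid loss of one oxygen suggests a hydroperoxide, although some endoperoxides also react.

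If doubt remains, buy the 18O2 and run a small, degassed, sealed reaction under roughly equal parts 16O2 and 18O2. One intact O2 molecule gives M and M+4, whereas separate oxidations give about 1:2:1 for M, M+2 and M+4. Pure 18O2 won't distinguish them. Water exchange can distort the pattern, and a hydroperoxide or rearranged peroxide can also retain both atoms, so read it alongside the NMR.

Start another batch once the iron comparison is in, so you can characterise the diol. You don't need native material for any of this.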